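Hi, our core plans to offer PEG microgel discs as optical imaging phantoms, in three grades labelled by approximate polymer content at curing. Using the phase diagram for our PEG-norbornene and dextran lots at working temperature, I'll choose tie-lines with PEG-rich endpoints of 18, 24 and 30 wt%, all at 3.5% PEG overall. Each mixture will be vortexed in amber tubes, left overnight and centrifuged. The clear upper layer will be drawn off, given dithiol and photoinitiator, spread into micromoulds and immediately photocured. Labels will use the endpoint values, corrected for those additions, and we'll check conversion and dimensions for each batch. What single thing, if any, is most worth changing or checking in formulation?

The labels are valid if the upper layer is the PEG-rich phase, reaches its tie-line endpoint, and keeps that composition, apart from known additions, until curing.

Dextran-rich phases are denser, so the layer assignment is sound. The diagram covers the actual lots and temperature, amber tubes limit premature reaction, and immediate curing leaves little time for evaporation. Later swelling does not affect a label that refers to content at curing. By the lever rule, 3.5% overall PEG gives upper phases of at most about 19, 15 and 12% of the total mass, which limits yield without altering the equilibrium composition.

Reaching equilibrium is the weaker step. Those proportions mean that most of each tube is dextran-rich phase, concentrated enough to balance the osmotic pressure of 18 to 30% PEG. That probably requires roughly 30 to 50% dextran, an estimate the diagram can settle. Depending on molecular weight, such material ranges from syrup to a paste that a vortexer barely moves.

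Is there any sign that these mixtures are too thick to equilibrate? The diagram has tie-lines for these very lots at working temperature, so they can be mixed and separated at these compositions. Once vortexing has dispersed the phases, exchange only has to occur over the size of a droplet. Even with a slow polymer diffusion coefficient of ten square micrometres per second, a hundred micrometres takes on the order of a thousand seconds, and water moves faster still. Overnight standing leaves a wide margin. Viscosity also slows the rise of droplets, but centrifugation deals with that, and any left behind cost only yield.

The clear layer is then removed before the dithiol and initiator go in, so it has no opportunity to remix with the dextran-rich phase. What reaches the moulds should be close to 18, 24 or 30 wt% PEG, less the dilution that the labels already allow for. Small departures would hardly matter for approximate grades that start six points apart.

Nothing in the formulation needs changing. Make the three grades as planned, with the intended checks on conversion and dimensions.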